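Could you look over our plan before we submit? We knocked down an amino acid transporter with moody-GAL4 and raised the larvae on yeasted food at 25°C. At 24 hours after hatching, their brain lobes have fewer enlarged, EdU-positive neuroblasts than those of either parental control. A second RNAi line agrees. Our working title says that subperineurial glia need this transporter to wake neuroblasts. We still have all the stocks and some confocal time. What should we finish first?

First count which cells your driver labels. In the brain at this age, moody-GAL4 reaches most subperineurial glia but also almost half of neuropil glia, or around 15 unintended cells per hemisphere. Your phenotype could arise in either population or both. The second RNAi line shares the driver, so neither it nor the parental controls can settle this.

1. Cross moody-GAL4 to UAS-histone-RFP and stain for the glial marker Repo. Nuclei are easier to count than tangled membranes.
2. Raise the larvae on your yeasted food at 25°C, dissect at 24 hours, and image entire hemispheres. Score the ventral nerve cord separately.
3. Hide the RFP channel and classify every Repo-positive nucleus by position and morphology. Subperineurial glia lie at the surface, cortex glia among neuroblasts and neuronal cell bodies, and neuropil glia at the neuropil border. Expect roughly 100 glia per hemisphere, about a third of them neuropil glia.
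4. Reveal the RFP. For each subtype, coverage is its labeled nuclei divided by all its nuclei. Specificity is labeled subperineurial nuclei divided by all labeled nuclei.
5. Name every substantially labeled population. If the expected pattern holds, write, "The transporter is required in moody-GAL4-expressing cells, which here include subperineurial glia and some neuropil glia."
6. To earn your present title, repeat the knockdown with drivers that separate the populations, or spare neuropil glia with GAL80. Verify these tools by the same counts. A defect that persists when neuropil glia are spared supports a subperineurial requirement.

The expected proportions rest on limited evidence from cells identified by position, so let your own counts decide the wording. Labeling makes neuropil glia candidates, but only the separating experiment tests their role. If you cannot fit that in, change the title to say "glia."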